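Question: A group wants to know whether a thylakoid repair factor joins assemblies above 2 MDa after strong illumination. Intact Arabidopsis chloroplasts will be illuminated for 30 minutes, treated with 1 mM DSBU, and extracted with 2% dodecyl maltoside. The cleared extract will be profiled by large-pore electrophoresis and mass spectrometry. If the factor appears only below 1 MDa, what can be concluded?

Model answer: The inference rests on an absence from the soluble portion of a previously fixed sample. Fixing can make some components much less extractable than others. The ones that emerge may give a clean, convincing profile while representing only part of what was there.

After DSBU treatment of these chloroplasts, dodecyl maltoside recovers mainly material below 2 MDa, probably because the links bind the crowded thylakoids together. Any factor held in a larger assembly could thus be lost at clearing. The result would show that a small, extractable form exists, but rejecting recruitment could mean discarding a correct hypothesis. Digitonin offers no rescue, since cross-linked chloroplasts largely resist it.

To test recruitment, the group should keep 1 mM DSBU and switch to SDS, allowing the covalent links to carry the assemblies through extraction. They should solubilize in 1% SDS for 20 minutes at room temperature, clear for two minutes at 20,000 × g, and load the equivalent of 20 µg chlorophyll without Coomassie. The large-pore gel should run with 0.1% SDS replacing the cathode dye. Recruitment would be supported if the factor appears above an apparent 2 MDa, increases there with illumination, and disappears from that region in an SDS lane without DSBU.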